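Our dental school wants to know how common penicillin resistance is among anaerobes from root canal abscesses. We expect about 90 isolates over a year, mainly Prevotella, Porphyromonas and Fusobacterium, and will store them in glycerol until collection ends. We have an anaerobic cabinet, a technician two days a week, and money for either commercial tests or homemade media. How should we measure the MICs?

Because your product is a frequency, choose the test by how many true cases it finds. An easy method that loses cases without adding false ones pulls the total down, and a larger sample merely narrows the confidence interval around the wrong value.

With a part-time technician, the tempting choice is gradient strips. In fastidious anaerobes they tend to give lower penicillin MICs than agar dilution, and can miss about half the resistant isolates. That size is uncertain and varies by genus, and the cause is unknown, but your school could wrongly conclude that resistance is rare.

As you are storing everything anyway, run agar dilution in batches. Make doubling dilutions of penicillin spanning your breakpoint in Brucella agar with 5% sheep blood, hemin and vitamin K. Spot about 100,000 colony-forming units, include reference strains, and read after 48 hours anaerobically, extending only if the drug-free controls grow poorly. If you use strips for interim results, treat their rate as a probable underestimate until the susceptible isolates have been through these plates.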